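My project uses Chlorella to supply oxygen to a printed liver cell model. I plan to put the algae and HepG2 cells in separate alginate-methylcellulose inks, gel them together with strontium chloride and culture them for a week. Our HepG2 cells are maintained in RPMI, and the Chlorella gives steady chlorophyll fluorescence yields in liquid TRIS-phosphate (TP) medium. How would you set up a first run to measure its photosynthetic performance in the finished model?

Build the run around what happens just after gelling. Printed Scenedesmus can die within days of going directly from strontium into RPMI-based medium, and an intervening five-minute TP soak prevents it. That knowledge rests on one strain grown with insulin-secreting cells, so test it for your pairing. Otherwise you might reject Chlorella over an avoidable handling injury.

1. Replace the ammonium chloride in TP with 0.75 g/L sodium nitrate, as ammonium is harmful to mammalian cells.
2. Combine RPMI and this TP at 3:1, bringing serum, supplements and algal trace elements to their normal final concentrations. Add 100 µg/mL ampicillin and omit penicillin/streptomycin, which can injure algae.
3. Lay the algal strands near the liver construct, touching as little as possible. Make enough for soaked and directly transferred groups, plus algae-only references that will remain in TP.
4. Gel for ten minutes in 70 mM SrCl₂, then withdraw the solution.
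5. **Without delay, put the soak group completely under TP for five minutes.** Do not shorten this to a rinse, which offers little benefit. Why it works is unclear, and a buffer wash is unproven. TP carries less phosphate than RPMI, so fear of strontium deposits should not deter you.
6. Move that group into the combined medium. The direct group enters it straight after step 4.
7. Grow everything at 37 °C in 5% CO₂ with red illumination (590–660 nm, roughly 100 µmol photons/m²/s). Constant white light may damage the mammalian cells.
8. Follow greening and Y(II) = (Fm′ − F)/Fm′ on days one, four and seven. F is steady light-adapted fluorescence, and Fm′ is its maximum during a saturating flash. Recovery may take most of the week, so interpret weak early values alongside dissolved oxygen.
9. Run live/dead stains on HepG2 cells from both co-culture groups.

Adopt the soak if it improves algal yield without harming the liver cells. If even the TP references fail, check whether your Chlorella tolerates printing, strontium and 37 °C.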